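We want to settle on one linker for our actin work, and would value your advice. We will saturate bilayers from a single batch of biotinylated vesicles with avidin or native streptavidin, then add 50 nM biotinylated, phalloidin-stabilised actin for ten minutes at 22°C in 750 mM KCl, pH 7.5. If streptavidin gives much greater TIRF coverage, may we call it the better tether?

Unequal biotin density would be most people's first objection, but your shared vesicle batch answers it.

What catches my eye is that the whole comparison takes place at one high level of a supporting ingredient. When something outnumbers the reactants so heavily, its mild effects can decide the outcome. Membrane researchers face this with citrate-capped gold particles, which look damaging to vesicles in saline and cause almost no leakage in low salt, for reasons still unsettled.

Your KCl could similarly make a conditional result look intrinsic. It probably screens both avidin's attraction to actin and streptavidin's repulsion of it. Avidin gives dense layers at 50 mM and next to nothing at 1 M, while streptavidin does poorly at 50 mM. I therefore suspect that 750 mM would have you rejecting perfectly good avidin.

Strong salt is no neutral way to isolate biotin binding, because it changes which linker the filaments can approach. Test both at 50 mM and 750 mM, keeping the ten-minute loading and rinsing each at its own salt. Judge avidin at the low level and streptavidin at the high one, and consider neutravidin if you need both. Coverage alone won't prove tethering, so pair every condition with a biotin-blocked control, and choose a combination whose control stays nearly empty.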